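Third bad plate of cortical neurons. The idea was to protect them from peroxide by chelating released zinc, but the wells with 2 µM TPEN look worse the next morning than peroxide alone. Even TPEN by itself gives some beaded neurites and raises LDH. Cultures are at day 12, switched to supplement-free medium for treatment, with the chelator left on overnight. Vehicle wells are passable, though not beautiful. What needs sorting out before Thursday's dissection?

Most likely the overnight TPEN is itself killing the neurons. It enters cells and strips zinc they need, and 2 µM can trigger apoptosis, especially without the albumin and trace metals in supplemented medium. Shorten the exposure first. Add TPEN with the peroxide for 30 to 60 minutes, wash both out, and return the cells to their saved conditioned medium. Try 0.25, 0.5, 1 and 2 µM, each with and without peroxide.

The medium switch is probably adding stress, given your mediocre vehicle wells. Day 12 neurons dislike overnight supplement withdrawal and complete medium changes. Use warm solutions, never let the wells drain dry, and avoid treatment medium containing glutamate or pyruvate, since the first is excitotoxic and the second consumes peroxide. The peroxide dose may also be too high to rescue, so titrate a fresh dilution over roughly 10 to 100 µM and aim for 30 to 50% death.

If you have spare wells before Thursday, compare untouched cells, washes alone, overnight supplement-free vehicle, brief TPEN, overnight TPEN, and overnight TPEN premixed with equimolar zinc. Read morphology and LDH the next morning, with a full lysis control and matching medium blanks. Rescue by zinc implicates chelation, whereas damage after washes alone points to handling. If even untouched wells look poor, check coating, plating density and supplement lot before dissecting. Otherwise, go ahead and reserve the first plate for these titrations.

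Should no TPEN condition be both harmless and protective, check with FluoZin-3 that peroxide raises zinc and that TPEN blunts the rise. If zinc climbs after washout, move the pulse later. Calcium EDTA at about 1 mM is a gentler alternative, though it mainly tests extracellular zinc. If you suppress the rise and the neurons still die, zinc probably isn't the main driver at that peroxide dose.

If you do get protection, remember that TPEN can also remove copper, and premixing with zinc blocks that too. Before crediting zinc, run the cell-permeant Cu(I) chelator PSP-2 and its copper-loaded form alongside TPEN, at doses your neurons tolerate. Protection by only the unloaded form would implicate copper.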